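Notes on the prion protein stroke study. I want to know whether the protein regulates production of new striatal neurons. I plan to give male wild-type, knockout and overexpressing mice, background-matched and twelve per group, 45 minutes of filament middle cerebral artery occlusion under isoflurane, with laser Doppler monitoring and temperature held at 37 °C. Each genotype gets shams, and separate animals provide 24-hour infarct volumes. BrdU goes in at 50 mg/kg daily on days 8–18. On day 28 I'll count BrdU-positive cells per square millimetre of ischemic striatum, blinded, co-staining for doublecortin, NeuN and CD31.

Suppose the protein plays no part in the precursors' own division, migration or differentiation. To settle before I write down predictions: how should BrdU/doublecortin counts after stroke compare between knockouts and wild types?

Striatal neuroblast counts reflect both the precursors' own capacity and the injury that recruits them. An intact striatum contains very few, whereas stroke can raise their number roughly tenfold or more, and larger lesions generally recruit more from the subventricular zone. Prion protein is neuroprotective, so the same 45-minute occlusion should injure knockouts more, perhaps giving infarcts 1.5 to 2 times larger as a rough estimate. Matching blood flow and temperature does not equalize tissue vulnerability, and shams lack the stimulus altogether. Even a partly proportional response would add tens of percent to the counts, as much as a plausible direct effect.

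Saturation could limit this difference. The striatum is the core of this lesion, so some extra damage will be cortical, and very severe injury can kill neuroblasts or damage their source. However, 45 minutes is a moderate insult that usually leaves room for more striatal damage and recruitment. Counting per square millimetre does not remove the problem, because stronger signals can raise density and greater atrophy shrinks the denominator.

Timing matters less. Each BrdU injection labels for roughly two hours, but eleven doses sample all groups alike. Labelled cells will be 10 to 20 days old at collection, against roughly two to three weeks of doublecortin expression, so many will still be detectable.

Knockouts should therefore be predicted to show more BrdU/doublecortin cells than wild types, even with no role for the protein in the precursors. That result could be misread as the protein suppressing neurogenesis. The separate 24-hour cohort can reveal unequal injury but cannot correct individual counts. Measure lesions in the counted animals, ideally by early MRI, and add a knockout group with occlusion shortened to match wild-type damage. Inducible deletion in precursors would test a direct role more cleanly.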